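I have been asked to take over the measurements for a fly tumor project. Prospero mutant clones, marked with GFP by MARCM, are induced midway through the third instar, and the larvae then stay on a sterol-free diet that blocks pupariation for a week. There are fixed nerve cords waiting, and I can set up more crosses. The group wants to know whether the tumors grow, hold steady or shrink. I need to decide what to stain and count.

Above all, I must find and count the tumor cells by Miranda, with no GFP mask. The mutation is permanent, but the label needs continued expression. After a week in these conditions, many mutant neuroblasts become quiescent-like and lose GFP while remaining Miranda-positive. Counting green cells could lead me to call a resting tumor a shrinking one.

I will induce sparsely so that clones stay apart, and collect at three and seven days. I will stain for Miranda, GFP, DNA and phospho-histone H3, then image entire cords.

My unit will be a contiguous three-dimensional cluster of supernumerary Miranda-positive cells. Every member counts, even if its Miranda is nuclear. I will exclude normal neuroblasts by their solitary, stereotyped positions in controls of the same age and diet. Appearance will not help, since old normal neuroblasts also shrink and grow extensions. I will give totals with and without doubtful cells.

For each condition and day, I need f, the GFP-positive cluster neuroblasts divided by all cluster neuroblasts. A GFP count misses the proportion 1 − f. No general correction exists, so I cannot reuse f across groups. I will also record clusters per cord, including completely dark ones.

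If GFP falls while Miranda counts hold, f will tell me whether cells lost their label or merely became smaller. Extensions and fewer mitoses would support quiescence. If Miranda counts fall too, I will test directly for death and differentiation. Any animal that metamorphoses must be kept separate, because most late tumors then really do differentiate away.

The cluster rule has not been validated by independent lineage tracing, and it misses clones without extra neuroblasts. I will check that uninduced animals have no clusters and that both counts agree in young, fully labelled clones. Reduced transcription is only the suspected reason for the fading, so I will not claim it.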